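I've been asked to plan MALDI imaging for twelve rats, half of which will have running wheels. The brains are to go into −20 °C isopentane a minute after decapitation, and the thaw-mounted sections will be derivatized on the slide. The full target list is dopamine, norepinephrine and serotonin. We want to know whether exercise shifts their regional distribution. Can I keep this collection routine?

The time to worry about this routine is when the targets are intact neuropeptides such as enkephalins, dynorphins or tachykinins. Many of those give just a half to a sixth of the signal they would give had the fresh brain been heated to 95 °C before freezing.

My list holds only three monoamines, though, and each gives similar signal in promptly frozen and heated rat brain. An extra step would buy me nothing here. I'll freeze all twelve brains as planned, keeping the same timing for runners and controls.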